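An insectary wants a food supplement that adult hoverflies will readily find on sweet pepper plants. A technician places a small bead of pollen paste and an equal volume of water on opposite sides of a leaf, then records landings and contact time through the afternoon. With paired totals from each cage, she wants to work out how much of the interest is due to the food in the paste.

A visit to a droplet can be prompted by its ingredients or simply by the presence of a moist, visible object. As a rough model within one cage, write the expected visits as:

paste = background + object response + ingredient response.

Subtracting visits to a blank isolates the last term only if the blank supplies a similar object response. Water may supply much less, even before it evaporates, and the shortfall is then credited to the pollen. Plain agar provides a lasting object without food, and can draw far more visits and contact than water, sometimes rivalling bait.

It follows that the paste should face an equal volume of agar in the same cage, with sides randomised. Try 1–2% agar in water, checking without insects that it stays raised all afternoon. Estimate paste-to-agar ratios with confidence intervals, separately for landings and contact time, using cages as replicates.

In other cages, pair agar with water to measure the response to the blank itself. The evidence comes from limited work on fruit flies, so hoverflies need this check. Each term changes with the neighbouring droplet, so never multiply ratios across pairings.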